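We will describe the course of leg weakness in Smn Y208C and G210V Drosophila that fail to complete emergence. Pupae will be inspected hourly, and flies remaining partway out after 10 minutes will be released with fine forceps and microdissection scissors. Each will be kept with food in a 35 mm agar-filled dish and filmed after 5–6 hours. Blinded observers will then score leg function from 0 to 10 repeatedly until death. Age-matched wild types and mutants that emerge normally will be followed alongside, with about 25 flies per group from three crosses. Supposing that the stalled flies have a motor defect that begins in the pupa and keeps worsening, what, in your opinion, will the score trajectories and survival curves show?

I expect the stalled flies to score poorly at the first filming, decline further and die early, probably within days. Wild types should keep near-normal scores and survive throughout that period. Mutants that emerge unaided will probably fall between the two, although their course is less predictable.

Emergence takes coordinated muscular effort, so a defect already severe enough to prevent it should be evident a few hours later. As weakness advances, flies will lose the ability to stand, right themselves and reach food, making their survival curve fall steeply.

Only the stalled flies are cut free, which raises the question of handling injury. However, they are already partway out, the material being cut is a nonliving case, and they have 5–6 hours to recover. An occasional damaged leg would give a localized deficit present from the outset, and is unlikely to produce progressive weakness across about 25 flies from three crosses. Handling should therefore leave the expected pattern intact. Plot individual trajectories up to death, so that losing the weakest flies does not flatten the average decline.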